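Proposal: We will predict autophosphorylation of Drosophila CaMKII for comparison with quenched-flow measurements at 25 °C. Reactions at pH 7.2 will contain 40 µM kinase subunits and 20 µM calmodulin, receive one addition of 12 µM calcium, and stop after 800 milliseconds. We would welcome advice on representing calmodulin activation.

Review: Your sensor has several sites to fill, with little ligand and little time. Such sensors can remain mostly half filled, so an equilibrium formula may count active molecules that never form. Here calcium is spread over excess calmodulin, whose N-lobe releases it quickly while the C-lobe fills slowly. That is probably why calculating fully loaded calmodulin at equilibrium can give about 100 times more autophosphorylation than full kinetics in monomer simulations. Letting only the full form bind lowers output severalfold, far too little to compensate. I suspect a similar excess for the fly enzyme, which would make a healthy preparation look nearly dead.

Please write rate equations for nine calmodulin states, with zero, one or two ions per lobe, both free and kinase-bound. Conserve calcium, and confirm that fully loaded species together never exceed 3 µM. Then run the equilibrium version alongside to establish the gap for your enzyme.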